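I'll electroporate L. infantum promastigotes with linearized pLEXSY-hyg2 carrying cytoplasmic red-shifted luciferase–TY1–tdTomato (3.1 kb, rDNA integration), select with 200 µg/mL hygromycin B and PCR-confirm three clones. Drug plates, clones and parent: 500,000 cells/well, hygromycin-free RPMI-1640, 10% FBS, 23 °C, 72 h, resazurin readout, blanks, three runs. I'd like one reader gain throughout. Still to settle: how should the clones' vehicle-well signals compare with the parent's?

The clones should read about the same as the parent. Resazurin reduction follows viable cell number and metabolism, an integrated reporter usually costs promastigotes little growth, and there is no hygromycin in the plates to hold the parent back.

What could undo this is tdTomato, which excites near 554 nm and emits near 581 nm, so the resorufin channel will detect it. To matter, it would have to rival the amount of reduced dye. As a rough estimate, a generous million copies per cell at 30 million cells/mL gives 50 nM protein. Vehicle wells typically produce resorufin at 10 µM or more. Even with tdTomato about twice as bright per molecule, it adds around 1% or less, which is within ordinary well-to-well scatter. The luciferase emits nothing without luciferin.

Comparable vehicle signals are therefore the right expectation, with modest clone-to-clone variation. One gain will serve all four lines, set so that vehicle wells sit comfortably below saturation, with each line normalized to its own blank-subtracted vehicle control.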